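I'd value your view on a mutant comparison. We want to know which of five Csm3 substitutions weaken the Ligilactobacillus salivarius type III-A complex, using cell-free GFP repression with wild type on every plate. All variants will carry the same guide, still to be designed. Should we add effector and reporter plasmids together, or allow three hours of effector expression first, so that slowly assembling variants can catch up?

Any search for loss of function depends on the normal version giving a clear signal. An extra step meant to treat all variants fairly can defeat the comparison if it takes that signal away, because intact and damaged proteins then look alike.

Your catch-up period carries that risk. Wild type could sit at the nontargeting level along with every mutant, and you might decide that the substitutions make no difference, or that the parent construct is broken. Pre-expression has a good reputation from Cascade, whose repression it improves, but with this Csm it can leave no evident repression. The difference has yet to be explained.

Add the plasmids together, at 1 nM effector and 0.5 nM reporter, and record from time zero for 16 hours at 29°C. Choose the guide beforehand by trying several early sites in the transcript with wild type, since the sparse evidence suggests that even a healthy complex can fail at a late one. Then run every variant with the best guide and its own nontargeting control, on that same simultaneous schedule.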